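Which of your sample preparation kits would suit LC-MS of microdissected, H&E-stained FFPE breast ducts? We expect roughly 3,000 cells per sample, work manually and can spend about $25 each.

I don't sell kits, but for 3,000 cells I'd choose a one-pot digest made from individual reagents, which should cost well under $25 a sample. Sectioned cells are usually incomplete, so you may recover only a few hundred nanograms of peptide, depending on area and thickness, below the range most general kits are designed for.

Buy the mild detergent DDM, TEAB buffer, TCEP, chloroacetamide, MS-grade trypsin/Lys-C, low-binding tubes and C18 tips. Collect the ducts into 15 to 20 µL of 0.1% DDM in 100 mM TEAB, spin down, and check under magnification that the cap is empty. Heat at 95 °C for 60 to 90 minutes in a cycler with a heated lid, adding TCEP to 5 mM and chloroacetamide to 20 mM for the last 10 minutes. Cool, add 20 to 50 ng of enzyme and digest overnight at 37 °C. Acidify and clean up on a C18 tip, or load straight onto an Evotip if your facility uses an Evosep.

If you prefer a boxed kit, PreOmics iST is the one I'd look at, because it is easy to run manually and includes enzymes and cleanup. Its standard range starts at about 1 µg and it could use your whole budget, so ask for a quote and low-input FFPE guidance. S-Trap micro becomes a good option if you can pool to several micrograms. SP3 beads are cheap and can work at your scale, but reduce and alkylate after the bead washes, since adding DTT and iodoacetamide to H&E lysate can sharply lower yield, probably because of eosin.

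Whichever you choose, request light H&E with no coverslip, since heavy staining can reduce yield, and try three spare samples and a membrane blank before ordering for the whole study. Skip the protein assay, which would consume most of the sample, and normalise by dissected area. Tell the facility to expect low input so they can use a sensitive DIA method.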